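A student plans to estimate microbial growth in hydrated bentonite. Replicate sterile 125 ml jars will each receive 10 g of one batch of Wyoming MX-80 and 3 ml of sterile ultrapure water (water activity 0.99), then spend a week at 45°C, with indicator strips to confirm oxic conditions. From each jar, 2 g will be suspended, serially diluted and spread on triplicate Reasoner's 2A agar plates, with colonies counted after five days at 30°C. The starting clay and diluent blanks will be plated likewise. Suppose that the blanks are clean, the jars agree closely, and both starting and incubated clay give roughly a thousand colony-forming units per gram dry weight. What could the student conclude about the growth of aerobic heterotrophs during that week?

The student could conclude that there was no detectable net increase in organisms able to form colonies on Reasoner's 2A agar at 30°C. That would not establish that aerobic heterotrophs as a whole failed to grow.

The main reason is that the clay was incubated at 45°C, while the plates were 15°C cooler. This would hardly matter if everything able to multiply in the jars also grew at 30°C. Many thermotolerant Bacillus species do span that range, so a large increase in those should have been seen. However, 45°C also suits moderate thermophiles, some of which grow poorly or not at all below about 35 to 40°C. Their spores are widespread in soils and survive drying well, making them plausible residents of the clay. The incubation could therefore favour the very organisms that the plates miss.

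Meanwhile, spores of ordinary mesophiles could sit dormant all week and then germinate on the agar, giving the same thousand colonies per gram before and after. The counts would look identical whether nothing grew or a thermophile multiplied a hundredfold. Little growth remains a real possibility, particularly as bentonite offers little usable carbon and binds water tightly, but these results cannot distinguish the two cases.

Clean blanks argue against contamination from the diluent, and close agreement among jars shows that the measurement is repeatable. Neither reveals organisms that every plate fails to recover.

The student should plate both starting and incubated clay at 45°C as well as 30°C, wrapping the warmer plates against drying. Quantitative PCR of 16S rRNA genes, with a spiked recovery control because clay binds DNA, would help detect growth of organisms that do not grow on this medium. A rise in the 45°C counts would demonstrate growth that the original method missed, while flat results by all three measures would support little or no net growth.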